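Sequence assembly is meant to rebuild a DNA molecule from short reads. When a cloned circle holds two unrelated inserts and two identical copies of the carrier DNA, however, the assembler collapses the copies, and the inserts can pass for one. Any method that cannot tell units apart reports too few.

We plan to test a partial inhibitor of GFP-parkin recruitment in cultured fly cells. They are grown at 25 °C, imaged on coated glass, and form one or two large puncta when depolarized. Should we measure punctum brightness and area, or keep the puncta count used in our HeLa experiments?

Crowded mitochondria are as indistinguishable to the image software as the DNA copies are to the assembler. A cluster that loses half its parkin may still score as one, so we should suspect that counting will understate inhibition in fly cells, as it can in human cells with this appearance.

Longer reads resolve the DNA, but here it is simpler to measure the unresolved object. Choose brightness and area, because counts can separate controls yet miss a partial block. For each cell, sum the punctum areas and divide mean punctum fluorescence by that of the remaining cytoplasm. Before testing the inhibitor, compare no stimulus, a submaximal one and a full one. A suitable readout should place the submaximal wells in between.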